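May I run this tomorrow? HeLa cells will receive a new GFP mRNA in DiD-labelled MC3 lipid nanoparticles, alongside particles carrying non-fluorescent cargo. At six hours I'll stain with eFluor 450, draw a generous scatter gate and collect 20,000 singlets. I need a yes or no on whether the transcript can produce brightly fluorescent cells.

A generous gate and a single viability dye can let injured cells pass for healthy ones that failed to respond. These particles may well create such cells, low in forward scatter and loaded but barely expressing. Propidium iodide and Annexin V detect them far more completely than eFluor 450 may.

That matters when you quote an efficiency or explain the negatives. You are asking only whether bright cells exist, and extra dark cells can neither create a bright population nor dim one.

Go ahead as written. Set the GFP boundary using the non-fluorescent cargo control, acquire both samples at identical settings, and record a yes if a distinct population lies well above it.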